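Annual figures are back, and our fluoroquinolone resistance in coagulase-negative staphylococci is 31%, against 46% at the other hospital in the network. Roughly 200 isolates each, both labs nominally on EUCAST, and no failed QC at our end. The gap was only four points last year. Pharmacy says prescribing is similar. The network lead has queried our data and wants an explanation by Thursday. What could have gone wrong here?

My best bet is that the two hospitals are counting different isolates, and your testing may be fine. First check which site moved since last year, and ask what changed there.

Start with selection and duplicates. A lab that tests only significant isolates, or counts repeats from haematology patients, will report more resistance than one testing every blood culture contaminant. Request both line lists and recalculate using the first isolate per patient, split by specimen, ward and species. A cluster of resistant S. haemolyticus or S. epidermidis on one unit would suggest real spread, even with similar prescribing.

Next, compare the agent, method and EUCAST version, since norfloxacin screening, ciprofloxacin and moxifloxacin can give different rates. Reinterpret the raw zones or MICs against one table, counting only R as resistant.

Chance may also contribute. This year's gap has a 95% confidence interval of roughly 6 to 24 points, but with similar numbers last year, the widening itself could be sampling variation.

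If the gap persists, review QC trends and exchange 20 to 30 isolates blind, including borderline ones, settling disagreements by broth microdilution.

For Thursday, send the recalculated figures if you have them, and say that your QC passed, no error has been established, and you are checking that the datasets are comparable.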